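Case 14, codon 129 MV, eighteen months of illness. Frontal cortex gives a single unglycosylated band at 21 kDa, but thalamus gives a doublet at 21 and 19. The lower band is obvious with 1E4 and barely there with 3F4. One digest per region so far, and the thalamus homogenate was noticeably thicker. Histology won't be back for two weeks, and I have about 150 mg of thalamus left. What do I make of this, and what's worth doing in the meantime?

My best bet is a minor type 2 component in the thalamus, which would fit the region, MV genotype and long course. I wouldn't call it MV1+2 yet, though. A thick homogenate can underdigest, and 1E4 picks up partly cleaved type 1 near 19 kDa. It is also more sensitive than 3F4 to real type 2, so the antibody difference fits either explanation.

A proteinase K titration is the quickest test. Use leftover homogenate, or make a fresh 10% from 30 mg and keep the rest frozen. Disperse it thoroughly, match total protein to the cortex, and digest both at about 50, 100, 200 and 400 µg/ml for an hour at 37 °C, keeping pH constant. Include pure type 1 and type 2 controls, and probe parallel long gels' blots with 3F4 and 1E4.

Real type 2 should persist alongside the type 2 control after any lower band in the type 1 control has gone. A digestion intermediate should fade. Check the upper band carefully too, since MV2K often gives a 20 and 19 kDa doublet. Type 1 selective 12B2 helps confirm the 21 kDa component.

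If it remains ambiguous, try striatum and cerebellum before using more thalamus, and record "type 1, possible thalamic type 2". Ask the pathologist now to look for cerebellar kuru plaques and confluent vacuoles with perivacuolar PrP.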